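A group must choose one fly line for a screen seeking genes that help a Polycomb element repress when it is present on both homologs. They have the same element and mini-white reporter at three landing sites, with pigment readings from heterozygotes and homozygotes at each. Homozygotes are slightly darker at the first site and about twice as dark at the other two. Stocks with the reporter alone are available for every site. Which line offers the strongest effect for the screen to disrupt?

The choice depends on separating the element's contribution from the site's.

Let B be the pigment from one empty reporter copy. Homozygosity multiplies it by a factor D, which depends on the site and can be far above 2. Suppose the element reduces pigment R-fold in heterozygotes, and by a further factor S in homozygotes. S is the pairing-sensitive silencing that the screen targets.

| Line | Heterozygote | Homozygote | Heterozygote/homozygote |
|---|---|---|---|
| Empty | B | BD | 1/D |
| Element | B/R | BD/(RS) | S/D |

The element line alone reveals only S/D. Choosing the first site for its small rise assumes that D is equal everywhere. Dividing the two ratios removes that assumption:

**S = (element heterozygote / element homozygote) / (empty heterozygote / empty homozygote).**

A line that doubles would have S = 5 if D were 10, whereas a line rising 1.5-fold would have S of only about 1.3 if D were 2.

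The group should therefore measure all four genotypes at each site, matched for age and sex, and propagate their uncertainties. They should choose a line with a reliably large S and pigment clear of assay background.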